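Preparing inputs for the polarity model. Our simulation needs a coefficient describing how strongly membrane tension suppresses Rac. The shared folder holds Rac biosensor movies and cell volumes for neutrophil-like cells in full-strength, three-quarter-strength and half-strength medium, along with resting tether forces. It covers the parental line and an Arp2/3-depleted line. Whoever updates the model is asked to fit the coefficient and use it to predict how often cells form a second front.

1. Do not convert dilution into tension. Surface folds can apparently open without a lasting tension rise, even in cells with low resting tension, so the fit could assign Rac changes to an input that never changed.

2. Calculate A/A₀ = (V/V₀)^(2/3). Doubled volume demands about 60% extra area against a reserve of roughly 100%, so provisionally treat tension as constant within each line.

3. Collect paired tether forces at the movie time points, with an isotonic sham. Findings vary among labs, so our lines need checking. Gather enough pairs to resolve the smallest change that would affect the model.

4. Square each force ratio, because apparent tension scales with force squared at constant bending rigidity.

5. Fit only across a measured tension range. If force stays flat, report that these data determine neither the coefficient nor the second-front prediction, and try stronger dilutions that leave cells intact.

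6. Test any Rac recovery under confinement, because shape, curvature or osmotic side effects could produce it without added tension.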